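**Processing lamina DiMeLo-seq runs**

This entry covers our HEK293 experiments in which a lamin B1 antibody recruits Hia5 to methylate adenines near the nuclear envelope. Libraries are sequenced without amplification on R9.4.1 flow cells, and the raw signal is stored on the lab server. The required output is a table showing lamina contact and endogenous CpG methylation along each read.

1. Use Nanopolish or nanoHiMe for CpGs, because their hidden Markov models remain accurate beside 6mA. Megalodon's all-context model reports both marks but often miscalls CpGs on labelled DNA.
2. Keep log-likelihood ratios ≥ 1.5 (methylated) or ≤ −1.5 (unmethylated), because intermediate scores are ambiguous.
3. Score 6mA separately with nanoHiMe in windows near 50 bp, because shorter ones sacrifice accuracy.
4. Merge by read and position to preserve single-molecule information.
5. Compare with bisulfite inside lamina domains, because validation remains limited and genome-wide agreement can mask local errors.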